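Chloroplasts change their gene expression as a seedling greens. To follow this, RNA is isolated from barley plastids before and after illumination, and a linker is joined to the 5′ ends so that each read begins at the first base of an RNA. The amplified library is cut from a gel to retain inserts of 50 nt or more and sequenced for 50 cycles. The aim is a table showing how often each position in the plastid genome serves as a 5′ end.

Search the raw reads for 3′ adapter first. Short inserts can survive a gel cut, sometimes making up half the reads, and end-to-end alignment rejects reads with more than a few adapter bases. Trim the adapter, preserve the 5′ end, and align. Shorten any failures from the 3′ side, base by base, until they match exactly, stopping while chance matches (2G/4^k for k bases and reference size G) remain rare. Tabulate full-length reads, adapter-confirmed short inserts and other prefixes separately by length, because short and long inserts can come from different loci.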